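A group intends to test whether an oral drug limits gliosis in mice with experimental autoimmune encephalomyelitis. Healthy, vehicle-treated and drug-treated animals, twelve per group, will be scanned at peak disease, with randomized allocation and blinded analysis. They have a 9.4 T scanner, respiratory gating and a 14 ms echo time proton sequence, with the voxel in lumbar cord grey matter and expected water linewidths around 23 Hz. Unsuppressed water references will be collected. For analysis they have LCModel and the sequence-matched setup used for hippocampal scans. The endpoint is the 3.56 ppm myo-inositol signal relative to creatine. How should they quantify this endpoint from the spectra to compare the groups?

At 9.4 T, one ppm is about 400 Hz, so a 23 Hz linewidth spans nearly 0.06 ppm. Glycine has a singlet at about 3.55 ppm, only some 4 Hz from the nominal myo-inositol signal, and the two will merge. In hippocampus, glycine is around 1 mM against several times as much myo-inositol, so an analysis can omit it with modest consequences. In lumbar grey matter, glycine is a major inhibitory transmitter and can reach several millimolar. Its two equivalent protons could then supply a substantial share of the peak.

That matters because the two compounds need not move together. Gliosis may raise myo-inositol while neuronal injury or altered metabolism changes glycine. A drug that preserves glycinergic neurons could therefore hide a fall in myo-inositol. If the hippocampal basis lacks glycine, LCModel will assign much of its signal to myo-inositol, possibly with a convincing fit. Randomization, blinding and twelve animals per group cannot remove that bias.

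Respiratory gating addresses motion, and the 14 ms echo time keeps relaxation losses small, but neither separates these resonances. The short echo does preserve myo-inositol's multiplet structure, including signals near 3.27, 3.61 and 4.05 ppm, which gives the fit some leverage. Whether that is enough at this linewidth depends on the signal available from a very small voxel. Creatine could also change with disease, although the water references already allow a comparison, bearing in mind that oedema affects water.

They should fit the full spectrum with a sequence-matched basis containing both myo-inositol and glycine, adding glycine if it is absent, and compare their sum relative to total creatine as the primary endpoint. Before unblinding, they should fit simulated spectra with the two varied independently at the observed noise and linewidth. If myo-inositol is recovered without tracking glycine, they can report it separately as evidence bearing on gliosis. Otherwise, they should report only the sum and not attribute a group difference specifically to gliosis.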